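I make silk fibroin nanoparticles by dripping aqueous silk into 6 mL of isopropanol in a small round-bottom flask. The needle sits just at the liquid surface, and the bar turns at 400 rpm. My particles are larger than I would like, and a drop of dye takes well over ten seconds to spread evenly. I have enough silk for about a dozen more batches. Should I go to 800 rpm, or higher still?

Raise the needle about 3 cm, and test that alongside faster stirring. At this scale, such a fall can mix a drop five to eight times faster, whereas doubling the rpm gives roughly three to five times. Falling drops probably plunge into the circulation while surface drops linger. The gain can disappear with weak stirring, and the evidence comes from one geometry, so check your flask before spending silk.

Cross gaps of 0, 1.75 and 3.5 cm above the liquid with 200, 400 and 800 rpm. Use acidified methyl red and thymol blue in your solvent, adding one drop containing equivalent base. Film four backlit repeats per setting at 240 frames per second. In a fixed region, time the 95% approach of the standard deviation of normalised green intensity to its final value. Disregard differences within replicate scatter.

Then make particles at the promising settings, keeping flow rate and needle bore fixed because shear can assemble silk prematurely. Choose on size, polydispersity and yield together, since hard stirring can cost over half your product.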